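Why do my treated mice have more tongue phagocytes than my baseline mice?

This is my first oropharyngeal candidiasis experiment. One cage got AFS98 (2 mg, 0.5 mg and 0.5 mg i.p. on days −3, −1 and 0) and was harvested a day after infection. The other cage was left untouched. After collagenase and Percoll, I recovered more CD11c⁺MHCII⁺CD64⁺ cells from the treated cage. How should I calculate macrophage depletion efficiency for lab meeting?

Numbers like yours arise when infection draws monocytes into the tongue and the antibody spares most of the cells in your gate. This regimen leaves monocyte and neutrophil recruitment running, and Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells end up about as numerous as in infected controls. What it largely removes is the Langerin⁺ dendritic cell population, whatever it does to macrophages elsewhere.

You cannot get an efficiency from these two cages, so repeat the experiment as follows.

1. Set up infected and uninfected mice, each with AFS98 or isotype. The infected pair is your main comparison, as infection by itself pushes Langerin⁺ counts down and Langerin⁻ counts up. The uninfected pair reveals effects on residents.
2. Recover the cells inside the epithelium. Dissect off the muscle, chop the tissue, and give it 45 minutes at 37°C in DNase I plus trypsin (1 mg/ml) and collagenase IV (2.4 mg/ml). Strain it and leave out the Percoll.
3. Draw Langerin versus CD11b quadrants on live CD45⁺CD11c⁺MHCII⁺ events.
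4. Stop treating CD64 as proof of macrophage identity. Here the Langerin⁺ cells are bright for it, yet express the dendritic cell factor Zbtb46, unlike either Langerin⁻ subset. F4/80 won't settle matters either, as the F4/80-high CD11b-low Langerin⁻ cells depend on Batf3 and have uncertain ancestry.
5. Pick out Ly6C⁺CCR2⁺ monocytes from the CD11b-high Langerin⁻ quadrant, where they could disguise a resident deficit.
6. Calculate cells per tongue as (cell events/bead events) × beads added ÷ fraction of the digest stained. For each subset, fractional depletion is 1 − (AFS98 mean/matched isotype mean).
7. Take Langerin⁺ loss as your measure of success, backed up by epithelial sheet staining if possible.

This expectation rests on sparse evidence. Partial Langerin⁻ loss has not been ruled out, macrophages beyond this gate have not been assessed, and any other schedule or tissue needs its own check.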